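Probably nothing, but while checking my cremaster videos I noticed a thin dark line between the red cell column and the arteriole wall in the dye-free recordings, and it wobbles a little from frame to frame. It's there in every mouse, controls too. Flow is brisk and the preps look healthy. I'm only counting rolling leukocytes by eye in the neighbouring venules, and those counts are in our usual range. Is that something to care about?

No, that sounds like the normal cell-free plasma layer. In briskly flowing blood, red cells migrate towards the centre of the vessel, leaving a sleeve of plasma next to the wall, typically a micrometre to a few micrometres wide in arterioles. Its inner edge is formed by passing red cells, so it wobbles from frame to frame. The endothelial glycocalyx contributes to the gap too, although you can't separate the two in these recordings.

Whether the layer looks dark or bright depends on your illumination and focus, and refraction at the vessel wall can add a dark fringe. If you're curious, focus slowly up and down on one arteriole. An optical fringe will shift or reverse contrast, while the plasma gap should remain visible at the vessel's widest plane.

Seeing it in every mouse, with healthy preps and your usual rolling counts, is just what you'd expect. It has no bearing on counting leukocytes in the neighbouring venules, so carry on as you are.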